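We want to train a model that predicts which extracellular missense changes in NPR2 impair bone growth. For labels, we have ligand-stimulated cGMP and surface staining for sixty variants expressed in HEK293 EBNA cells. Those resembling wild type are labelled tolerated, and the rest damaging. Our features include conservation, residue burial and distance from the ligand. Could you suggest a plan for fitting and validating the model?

First confirm every tolerated label in chondrocyte-like cells and an unrelated non-production line. HEK293 EBNA cells can make a faulty receptor look normal in both signalling and surface display, possibly through more effective folding. Your model could then learn that destabilising changes are harmless. Cross-validation would miss the error because the held-out labels share it.

1. Mark buried positions, cysteines and glycosylation sites, and start there. Continue through the other tolerated variants, then confirm the damaging ones.
2. Give each host wild-type, empty-vector, benign and binding-defective controls. Add a mild folding mutant if one exists, since binding mutants fail even in forgiving cells. Take no tolerated labels from a host that passes the folding mutant.
3. Establish a reliable wild-type response with subsaturating DNA, serum starvation and unstimulated wells. Hold constructs, cGMP readout and timing constant across all three hosts, and measure surface receptor in each.
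4. Adjust for transfection efficiency and score activity within each host as (variant − empty vector)/(wild type − empty vector). Let that host's benign and pathogenic controls define passing and failing.
5. Label a variant tolerated only when both non-production hosts pass it, and damaging when both fail it, whatever its old label. Keep the remainder out of training and list them as host-dependent or indeterminate.
6. Examine conflicts by comparing glycan maturation and the fraction of receptor at the surface between hosts.
7. Fit a small, regularised logistic regression to the confirmed labels. Cross-validate with substitutions at the same residue kept in one fold, and report the uncertainty, which will be considerable with so few variants.

Support for this host effect is sparse and comes from a different receptor, so there is no known error rate to build into the model. Counting how many labels change under matched conditions will tell you how much it matters for NPR2.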